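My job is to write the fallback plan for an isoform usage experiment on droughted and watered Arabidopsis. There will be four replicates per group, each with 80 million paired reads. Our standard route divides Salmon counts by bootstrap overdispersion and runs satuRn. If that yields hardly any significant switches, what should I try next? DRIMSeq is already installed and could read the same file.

Shallow sequencing is the obvious suspect, but 80 million pairs is generous for this plant. What bothers me is swapping models while treating the prepared file as universally valid. A variance correction earns its place under particular assumptions, and elsewhere it may be useless or harmful.

Here satuRn would probably be short of power with four replicates. Its ranking could also suffer from division, perhaps because isoform proportions get distorted. Moving to DRIMSeq might produce a longer list, but its false discovery rate can be excessive with or without division. I could mistake those errors for a rescue.

That knowledge comes from simulations with mouse annotation, and findings vary among labs, so I need to verify it for plants.

I'll send the divided file where it tends to help, which means edgeR, limma or DEXSeq. My fallback is diffSplice in edgeR 4.6 or later, after filterByExpr, normLibSizes and glmQLFit. Any satuRn rerun gets raw estimates, though it may still find little. Before trusting the new list, I'll simulate Arabidopsis reads with known switches and check that diffSplice recovers more while holding its stated error rate.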